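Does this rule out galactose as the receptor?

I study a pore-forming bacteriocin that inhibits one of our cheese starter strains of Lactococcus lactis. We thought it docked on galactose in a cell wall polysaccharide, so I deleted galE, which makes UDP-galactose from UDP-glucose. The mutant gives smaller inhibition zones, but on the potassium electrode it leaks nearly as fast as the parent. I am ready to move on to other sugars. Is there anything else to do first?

You have not ruled it out. Your deletion targets the precursor supply, and the enzyme that attaches galactose is still there. Any UDP-galactose from another route, including galactose in the medium, could leave enough receptor for a nearly full response. In E. coli, colicin N behaves this way: the supply mutant ΔgalU responds, while the transferase mutant ΔwaaG does not.

Delete the relevant galactosyltransferase, if the cells tolerate it. Run that strain beside the parent and ΔgalE at the same dose per cell, each with an untreated control. Zero the traces at addition, subtract untreated drift, and divide each initial slope by the parent's. Do this at least three times independently. Count a strain as negative only when it matches its untreated control. Zone sizes cannot settle this, since growth may overstate or understate the rapid response.

Also analyse the wall sugars, because leakiness in your mutant is only a hypothesis. A flat transferase mutant supports a galactose requirement. A full response with that galactose demonstrably absent argues that it is dispensable.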